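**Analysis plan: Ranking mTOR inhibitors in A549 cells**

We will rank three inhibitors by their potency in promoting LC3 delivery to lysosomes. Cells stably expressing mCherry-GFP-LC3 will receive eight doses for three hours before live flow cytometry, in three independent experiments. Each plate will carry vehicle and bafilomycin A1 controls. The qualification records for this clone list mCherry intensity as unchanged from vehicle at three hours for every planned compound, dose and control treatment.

**Choice of endpoint.** The primary endpoint will be per-cell GFP/mCherry. This measure understates flux when lysosomal breakdown lowers mCherry along with GFP, in which case the channels should be scored individually and corrected against a reporter without LC3. Because mCherry is already known to be stable under all our conditions, we will retain the ratio and benefit from its correction for expression level.

**Calculation.** We will apply common gates for viable, single, reporter-positive cells. The response for each well will be 1 − (median ratio in that well/median ratio in same-plate vehicle). We will fit a dose-response curve for each compound in each experiment, then rank the compounds by half-maximal concentration and report the variation between experiments.

**Interpretation.** Positive responses that bafilomycin largely abolishes will be read as increased lysosomal delivery. Any claim about degradation will require LC3 immunoblots with and without bafilomycin.

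**Quality control.** Laboratories have had mixed results on how soon mCherry declines, so each run's red intensities will be checked against its vehicle wells.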